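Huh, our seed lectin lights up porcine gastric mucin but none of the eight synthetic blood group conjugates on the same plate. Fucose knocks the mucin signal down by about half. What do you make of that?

Most likely it recognizes a mucin glycan missing from your panel, or needs the mucin's dense clustering or longer chains. Half inhibition suggests fucose involvement, but at high concentrations it could be nonspecific.

Titrate fucose from 1 to 200 mM beside galactose, GalNAc, GlcNAc, lactose and glucose. If fucose clearly wins, try 2'-fucosyllactose and check that your panel includes H type 2 and Lewis y. If galactose or GalNAc wins, test T and Tn conjugates and asialofetuin.

On the same plate, confirm the conjugates actually coated, using UEA-I for H type 2 or blood group antibodies, and try tenfold more lectin. Even a well-coated glycan can bind on one carrier and fail on another, so before ruling candidates out, test them on both polyacrylamide and albumin, with carrier-only controls, and also at 4 °C. If nothing stands out, check that mild periodate treatment of the mucin abolishes binding, then send the lectin for a glycan array that includes O-glycans.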